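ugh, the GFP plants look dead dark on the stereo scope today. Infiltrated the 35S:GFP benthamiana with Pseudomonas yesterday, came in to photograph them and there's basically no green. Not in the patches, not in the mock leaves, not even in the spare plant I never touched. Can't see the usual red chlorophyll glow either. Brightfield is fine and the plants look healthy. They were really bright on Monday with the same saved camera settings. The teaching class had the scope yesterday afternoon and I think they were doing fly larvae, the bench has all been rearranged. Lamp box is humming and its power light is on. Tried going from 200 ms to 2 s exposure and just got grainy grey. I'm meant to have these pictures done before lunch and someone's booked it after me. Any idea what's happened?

My bet is that the class left the fluorescence shutter closed or the filter turret in the wrong position. Losing the red chlorophyll glow too, even in the untouched plant, points to the scope, and good brightfield means the camera is fine.

Put white paper on the stage, turn off the brightfield light and select GFP. You should see a bright blue spot on the paper. Don't look into the beam or light guide.

If there's no spot, open the shutter, checking for a slider on the scope, a button on the lamp box and a software control. Then turn up the intensity, open any iris and check that the light guide is seated at both ends, since the bench was moved. If it's still dark, check the separate lamp indicator, as the fan and power light can run with the bulb out. A mercury bulb may not strike when hot, so switch it off for 15 to 20 minutes and try once more. Leave bulb changes to whoever looks after it.

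If the spot is green or another colour, they've left a different filter set in, perhaps RFP for the larvae. Click Monday's set fully into place, as saved camera settings won't move a manual turret. If it's blue, centre it under the objective and check for a half-seated filter or an extra one left in the viewing path. A GFP bandpass filter blocks the red glow, so use the longpass set to get that back.

Go back to 200 ms and test on the spare plant before photographing the rest.

If ten minutes of checks gets you nowhere, call the facility manager or class demonstrator and ask the next user about swapping slots. You can also get today's time point in a dark room with a blue torch or gel transilluminator, an orange filter and a camera on fixed manual exposure. Keep mock and infected leaves in the same frame.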